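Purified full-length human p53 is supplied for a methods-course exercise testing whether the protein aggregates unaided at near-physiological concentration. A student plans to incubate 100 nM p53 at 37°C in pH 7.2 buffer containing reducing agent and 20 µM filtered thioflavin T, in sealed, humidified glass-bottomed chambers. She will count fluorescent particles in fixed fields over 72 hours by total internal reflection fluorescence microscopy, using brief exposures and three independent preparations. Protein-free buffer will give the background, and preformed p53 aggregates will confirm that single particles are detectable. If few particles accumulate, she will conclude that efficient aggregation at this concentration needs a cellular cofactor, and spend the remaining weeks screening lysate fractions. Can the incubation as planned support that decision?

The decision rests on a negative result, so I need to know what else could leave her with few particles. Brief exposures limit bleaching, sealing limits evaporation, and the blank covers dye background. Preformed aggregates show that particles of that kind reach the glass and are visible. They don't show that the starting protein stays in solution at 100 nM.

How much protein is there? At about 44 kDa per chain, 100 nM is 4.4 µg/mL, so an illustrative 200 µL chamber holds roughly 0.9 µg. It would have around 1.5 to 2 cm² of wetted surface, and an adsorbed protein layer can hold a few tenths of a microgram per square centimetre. Some loss is possible, then, although capacity doesn't tell me how much actually sticks. Having so little protein has one certain consequence, though: thioflavin T outnumbers it two hundred to one. I've been treating the dye as a spectator, but it binds the kind of structure she hopes will form, and it is there while that structure is forming. Staining ready-made aggregates wouldn't expose any effect on their growth.

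I can't work out from the design whether the dye would help or hinder. What I have to go on is a small amount of experimental data on dilute full-length p53, where concentrations of 10 to 20 µM are liable to curb aggregation. Roughly 1 µM disturbs it little and still lights up single aggregates. Her plan sits in the inhibitory range, so a nearly empty field could be caused by her own reporter.

I wouldn't commit the remaining weeks on that basis. I'd run the same chambers at 1 µM, with one companion per preparation that receives its dye only just before the final count. Agreement between them would show that live staining is harmless, and only low counts in both would make a cofactor worth pursuing.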